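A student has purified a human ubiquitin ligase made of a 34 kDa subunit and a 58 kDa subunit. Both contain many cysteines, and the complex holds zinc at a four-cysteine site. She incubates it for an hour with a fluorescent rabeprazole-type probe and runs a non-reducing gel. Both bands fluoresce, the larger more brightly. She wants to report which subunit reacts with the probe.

**Does the brighter band identify the target?**

Not necessarily. The probe attaches through a disulfide, so free thiols can remove it or carry it to another subunit.

**How should she repeat the experiment?**

She should pretreat reductant-free protein with 20 mM fresh N-ethylmaleimide (NEM) for 10 minutes at room temperature. Leaving the NEM in, she should label with 1 µM probe for 2.5 minutes, then add non-reducing sample buffer. Blocking afterwards cannot reverse transfer.

**Why does the target still react?**

Zinc largely shields its cysteines from NEM, yet they still capture the probe.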